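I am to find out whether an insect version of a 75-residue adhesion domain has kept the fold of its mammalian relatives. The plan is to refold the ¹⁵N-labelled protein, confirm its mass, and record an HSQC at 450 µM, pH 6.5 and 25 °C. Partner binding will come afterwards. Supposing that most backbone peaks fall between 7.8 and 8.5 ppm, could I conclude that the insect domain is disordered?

I would be judging a possibly sticky material at a single, high concentration. Molecules that associate can drop out of a measurement as more are added, so a generous sample may show less than a sparse one. Some plant extracts make cultured cells leak at low doses yet look harmless at high ones, possibly because the damaging ingredients precipitate.

My equivalent of the missing leakage would be missing dispersed peaks. Aggregates tumble slowly, which broadens away signals from rigid cores while flexible segments and any unfolded minority remain visible. I could announce the evolutionary loss of a fold that is still there, and a correct mass wouldn't protect me.

So no, because a folded, aggregating domain can give that very spectrum. I'll count backbone peaks against the number expected, which is residues minus prolines minus one. Then I'll dilute to about 20 µM, acquire much longer, and add CHAPS stepwise to about 10 mM at constant pH and temperature. Many new dispersed peaks would mean it is probably folded, whereas a nearly complete, sharp set that stays clustered would favour disorder. Since detergent may impede binding, I'll also add a slight excess of unlabelled domain to ¹⁵N-labelled partner without CHAPS, watching intensities as well as shifts.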